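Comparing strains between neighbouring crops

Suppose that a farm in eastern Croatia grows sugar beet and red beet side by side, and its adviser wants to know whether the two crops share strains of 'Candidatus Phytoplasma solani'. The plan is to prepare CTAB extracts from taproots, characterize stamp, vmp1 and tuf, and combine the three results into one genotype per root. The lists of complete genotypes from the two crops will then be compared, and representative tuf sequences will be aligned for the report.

A multilocus comparison can use only as many complete genotypes as its weakest locus allows, and in beet taproots from the Pannonian Plain that locus is tuf. The conventional assay yields a barely visible band, or none, for almost every second infected sugar beet. An entire batch of infected red beets can fail, leaving one side of this comparison empty. Most of these extracts amplify for vmp1, and discarding them would waste usable DNA.

Obtain both tuf primer systems before starting. Amplify the stamp-positive extracts with Tuf1f/Tuf1r and then fTufAy/rTufAy, accepting any distinct band.

Return to the DNA of all the others, and run a semi-nested PCR: fusAF1/tufBR1 first, fusAF2/tufBR1 second. This matters more than any later refinement. It restores some nine in ten of the lost sugar beets, bringing that crop close to full coverage, and it also works on red beets. The need for a rerun should not be scored as a strain character, because primer mismatch has not been shown to cause the failures.

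Divide each product between an HpaII reaction and a TaiI reaction, and separate the fragments on 8% polyacrylamide with references for tuf-a, tuf-b and tuf-d. Expect tuf-d, which accompanies the STOL stamp genotype, to be potentially the commonest type in sugar beet. The digests cannot split tuf-b1 from tuf-b2, so sequence tuf-b samples whose stamp genotype belongs to the tuf-a cluster to identify tuf-b2. Before alignment, cut fusAF2/tufBR1 sequences down to the fTufAy/rTufAy region, so that all roots are compared over the same stretch.

A small remainder of sugar beets, a few percent, will give neither tuf product and no vmp1 either. List them as partial genotypes, and reconfirm any new stamp sequence that stands without a second locus. Then merge the standard and rescued results, and judge which strains the crops share from that combined table.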